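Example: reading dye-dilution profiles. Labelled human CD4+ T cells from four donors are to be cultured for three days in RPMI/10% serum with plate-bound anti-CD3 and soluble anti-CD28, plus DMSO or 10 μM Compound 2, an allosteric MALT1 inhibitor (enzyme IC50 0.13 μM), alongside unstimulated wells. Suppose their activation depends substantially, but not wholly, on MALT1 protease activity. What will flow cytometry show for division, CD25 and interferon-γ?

I first want to know whether there is enough inhibitor to last. At 10 μM it is about 77 times the enzyme IC50. Even if serum binding and cell entry cost roughly tenfold, I would still expect close to 90% inhibition. A 200 μL well holds 2 nmol of compound, whereas a hundred thousand cells contain, very roughly, well under a picomole of MALT1, so the target cannot soak it up. Most of the drug would have to decay before inhibition failed, and nothing here suggests that.

Next I compare the clocks. T cells take roughly 30 to 48 hours to divide for the first time, then divide about every 10 to 16 hours. Three days should give around one to four divisions, comfortably within the dye's range and early enough for a delay to show. MALT1's scaffold function remains, as do NFAT and other signals, so I expect some response to survive.

Could the compound simply be killing cells? To mimic inhibition, it would need to remove a large share of the responders. Resting T cells depend little on MALT1 protease for survival, and I have no particular reason to expect general toxicity at this dose. Dye dilution, CD25 and intracellular interferon-γ are also measured per live cell, so a loss of cell numbers would not by itself lower them. A viability stain and live counts would expose substantial killing, and I consider it an unlikely explanation.

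I therefore expect clear but partial suppression. Unstimulated cells should form one bright, undivided peak with little CD25 or interferon-γ. DMSO-treated stimulated cells should show several dimmer peaks, high CD25 and an interferon-γ-positive subset. With Compound 2, more cells should remain undivided and responders should complete fewer divisions. CD25 intensity should fall, probably more than the percentage positive, and fewer cells should stain for interferon-γ after the usual secretion block. All three readouts should stay above unstimulated levels, with the size of the effect varying among donors.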